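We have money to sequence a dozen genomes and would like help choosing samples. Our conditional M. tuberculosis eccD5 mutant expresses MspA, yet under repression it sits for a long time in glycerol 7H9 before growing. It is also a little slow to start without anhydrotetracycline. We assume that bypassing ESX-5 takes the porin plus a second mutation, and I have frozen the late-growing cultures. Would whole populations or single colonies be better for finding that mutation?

First establish that a second mutation is needed. The slow start without repression points towards the medium. Zinc at its normal 7H9 concentration can delay this kind of strain, and so can copper, so your late growers may merely have adapted to metals.

Return to the original stock and grow it with neither added. Combine 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g each of ammonium sulfate and monosodium glutamate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride and 0.5 mg each of CaCl₂ and biotin per litre, plus 0.5% glycerol and 0.01% tyloxapol. Should growth be sparse, 40 mg/L ferric ammonium citrate is tolerated.

After three days in 100 ng/mL anhydrotetracycline, wash and dilute to OD600 0.01, topping up the drug weekly. Include unrepressed and empty-vector controls. Add back copper and zinc separately too, because this behaviour is documented in just one strain.

If the repressed porin strain tracks the unrepressed controls, with EccD5 depleted and the lipid PDIM intact, you need not invoke another mutation. If the lag persists, sequence colonies from independent late cultures alongside their ancestor.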